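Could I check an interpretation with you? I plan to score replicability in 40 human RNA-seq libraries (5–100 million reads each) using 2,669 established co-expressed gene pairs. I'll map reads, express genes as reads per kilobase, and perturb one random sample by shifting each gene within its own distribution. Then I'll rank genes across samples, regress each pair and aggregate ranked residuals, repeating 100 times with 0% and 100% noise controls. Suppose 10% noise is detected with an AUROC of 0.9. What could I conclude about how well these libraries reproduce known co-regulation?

Let's start with what makes the perturbed library stand out. We predict one gene's rank from its partner's, and shifting the genes independently breaks that agreement. Any correlation between partners will give us this signal, whatever its source. So what, besides co-regulation, makes genes move together across these libraries?

Depth is the obvious candidate, since it varies twentyfold. If we literally use reads per kilobase, with no library-size correction, almost every gene ranks low in the shallow libraries and high in the deep ones. That spread exceeds the biological variation of most stably expressed genes, so even unrelated genes will correlate strongly. Ranking across samples preserves the effect. Dividing by millions of mapped reads would remove most of it, but could leave shared variation from RNA quality, library composition and low-count dropouts.

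We might hope this cancels, since perturbed and untouched libraries come from the same collection. But the untouched ones keep their shared technical pattern while the perturbed one loses part of it, so the artifact actually helps detection. Our controls won't expose this either. We expect about 0.5 at 0% noise and a high score at 100%, whether the correlations are biological or technical.

What we're missing is a comparison that keeps the technical structure and removes the known relationships. We can get it by shuffling partners among the same genes, matching expression levels, to make sets of 2,669 random pairs.

For now, an AUROC of 0.9 tells us that the libraries contain enough covariation to reveal a small perturbation, but it doesn't establish that they reproduce known co-regulation. Without depth correction, random pairs could well score nearly as high. We should normalize for library size and composition, then run both kinds of pairs across several noise levels. A clear advantage for the established pairs would support the co-regulation claim.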